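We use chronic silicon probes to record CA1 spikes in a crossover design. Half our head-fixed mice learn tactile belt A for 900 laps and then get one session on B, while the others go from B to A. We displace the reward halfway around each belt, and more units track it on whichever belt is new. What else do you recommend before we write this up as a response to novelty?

Your crossover balances the cues, but the new belt still comes second for every mouse. Whatever the recording instrument, CA1 can favor the goal in a second environment even after it becomes familiar.

Extend both arms to 900 laps on their second belt, displace the reward again, and compare each animal's reward-tracking fraction with its value before the crossover. Write it up as novelty if the excess recedes. If it holds, report a likely history effect.

This persistence has little evidence behind it and findings vary across labs, so you need your own measurement.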